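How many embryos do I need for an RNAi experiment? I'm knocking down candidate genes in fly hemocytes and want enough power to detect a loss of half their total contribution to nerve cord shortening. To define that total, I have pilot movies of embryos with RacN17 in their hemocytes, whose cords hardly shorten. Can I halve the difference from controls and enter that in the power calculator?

That would exaggerate your target effect and leave you with too few embryos. RacN17 hemocytes remain in the head and keep depositing collagen IV, and the embryos suffer gut herniation and misshapen cords. Their shortening defect exceeds the one caused by having no hemocytes.

Repeat the pilot with hemocyte-free serpent mutants, staining to verify absence throughout the body. Calculate S = (initial length − final length)/initial length, and enter [S(control) − S(mutant)]/2 as your difference. The bias is too thinly documented to correct numerically, though comparing your two pilots will let you check it.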